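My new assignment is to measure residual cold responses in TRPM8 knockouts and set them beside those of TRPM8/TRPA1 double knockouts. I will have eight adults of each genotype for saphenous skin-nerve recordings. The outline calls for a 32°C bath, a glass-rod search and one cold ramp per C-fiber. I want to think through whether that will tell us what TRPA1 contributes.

First I must add a pass with ice, held just off the corium, on the same filaments I search with the rod, all at 33–35°C. The rod can miss quickly adapting fibers in single knockouts that fire around three times the usual spikes, leaving my reference group looking too weak. Each spot then gets a ring, single-unit confirmation, a 60-second ramp to about 7°C and a mechanical test.

Why would a rod miss mechanosensitive fibers? My guess is that a 32°C bath adapts them beforehand, though low numbers would explain it too. I will compare counterbalanced ramps from 34°C and 30°C, and resample any cool-bath prevalence if the strong response drops out.

Does the class need TRPA1? Perhaps it does, but although ice finds cold fields without this pattern in double knockouts, that falls short of showing a requirement.

I will keep rod-based percentages apart from ice-positive filaments per filament tested. If ice turns up additional fibers, I will try both searches in both lines, equally warm and with equal effort.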